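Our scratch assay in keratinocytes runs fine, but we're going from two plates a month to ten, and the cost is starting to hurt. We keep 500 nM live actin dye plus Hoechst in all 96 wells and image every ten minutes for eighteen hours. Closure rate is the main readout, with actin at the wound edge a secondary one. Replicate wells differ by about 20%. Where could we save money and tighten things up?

Take the actin dye out of most wells and measure closure in phase contrast or brightfield. The dye is probably your biggest consumable cost, and your main readout doesn't need it.

- Stain just two wells per condition. Twelve stained wells at 100 nM would use one fortieth of your current dye per plate, so ten plates would need less than two do now. Titrate 50, 100 and 250 nM first to check the signal.
- If you don't need actin dynamics, fix a few wells while the wound is still open and use phalloidin, which is cheaper still.
- Drop Hoechst unless you track nuclei, since eighteen hours of repeated near-UV excitation can slow migration.
- Image closure every 20 to 30 minutes, which is ample for fitting a rate.

A 20% spread is common with scratches, and wound width and confluence are the usual causes. Seed evenly, scratch at a fixed time after confluence with a pin tool or guide, and wash away debris consistently. Report edge advance in µm/h over the linear phase, because percentage closure depends on starting width. Keep the stage humidified and randomise conditions across the plate, filling the outer wells with PBS if your old data show edge effects.

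Before switching, run one plate split between the old and new protocols. If unstained wells close faster, the labelling or illumination was slowing them, and you should analyse the two datasets separately.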